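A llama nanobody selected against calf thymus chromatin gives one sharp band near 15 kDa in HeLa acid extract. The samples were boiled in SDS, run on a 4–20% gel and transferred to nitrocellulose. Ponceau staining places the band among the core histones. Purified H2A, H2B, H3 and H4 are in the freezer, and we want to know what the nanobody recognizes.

Load H2A plus H2B and H3 plus H4 beside the four single histones and the extract. This design follows from how the band forms.

SDS pulls histone complexes apart, but their similarly sized subunits travel together and can overlap on the membrane. As SDS washes away, neighbors probably reassociate. The signal therefore has two possible sources:

Band signal = binding to lone subunits + binding to reunited partners.

A single-histone lane supplies only the first term. A nanobody that requires the H2A–H2B dimer depends on the second, so it can give a sharp extract band and four blank lanes.

To isolate that second term, hold each histone's amount constant, starting at 0.5–1 µg, and keep the original gel and transfer conditions to preserve overlap. A reactive pair with blank components then indicates partner dependence.

Two checks follow. In an overlay, blotted H2A should react after incubation with soluble H2B and washing, but not after buffer, and vice versa. In ELISA, the dimer should react while its subunits do not. Run both, because evidence for this behavior is still thin.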